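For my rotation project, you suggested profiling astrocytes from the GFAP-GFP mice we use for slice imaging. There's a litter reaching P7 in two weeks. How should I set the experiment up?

I'd sort GFP-positive and GFP-negative cells from cortex for bulk RNA-seq, using four to six pups as individual replicates. That gives you an astrocyte enrichment profile within a rotation.

1. Book the sorter now and practise on spare pups, since dissociation is the step most likely to fail.
2. Identify carriers beforehand, record sex, and keep a negative littermate for setting gates.
3. Dissect in cold buffer, removing the meninges and avoiding the subventricular zone, where progenitors also express GFAP-GFP.
4. Digest in papain, about 20 U/ml with DNase, for 30 to 40 minutes at 34 to 37°C. Triturate gently, add ovomucoid and filter. Myelin removal is unnecessary at P7.
5. Sort DAPI-negative singlets through a 100 µm nozzle, aiming for 20,000 to 50,000 per fraction into lysis reagent. Collect a few into buffer to check purity.
6. Confirm by qPCR that Aldh1l1 and Aqp4 are enriched and Snap25, Pdgfra and Cx3cr1 depleted.
7. Make low-input libraries in one batch, sequence about 25 million reads each, and pair fractions by pup in the analysis.

Look at a P7 slice if you can, because these reporters often label only some cortical astrocytes. If labelling is sparse, pool two pups per sample or use ACSA-2 beads, which also cover you if the sorter is unavailable. Single-cell sequencing is worth the cost only if your question is about subtypes.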